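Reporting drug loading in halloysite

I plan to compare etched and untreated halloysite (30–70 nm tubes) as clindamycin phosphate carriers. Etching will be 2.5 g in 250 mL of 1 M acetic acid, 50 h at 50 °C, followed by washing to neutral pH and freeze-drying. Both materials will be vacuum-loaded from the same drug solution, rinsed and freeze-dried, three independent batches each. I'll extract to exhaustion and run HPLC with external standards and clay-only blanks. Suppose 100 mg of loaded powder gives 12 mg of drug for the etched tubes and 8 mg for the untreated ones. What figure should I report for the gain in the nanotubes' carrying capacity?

Fifty hours in warm acid raises the question of wall damage, but 1 M acetic acid is only about pH 2.4. At 50 °C it should slowly strip some inner alumina and leave the tubes intact; collapse generally takes strong mineral acid and harsher conditions. Exhaustive extraction also measures the drug retained regardless of release rate, so the comparison stands.

Loading is 12% by weight for etched tubes and 8% for untreated tubes. Carrying capacity per mass of clay is 12/88 versus 8/92, or 136 versus 87 mg/g. Report, with the spread across batches, **a 50% relative gain in drug content (8 to 12 wt%), equivalent to about 57% more drug per gram of clay.**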